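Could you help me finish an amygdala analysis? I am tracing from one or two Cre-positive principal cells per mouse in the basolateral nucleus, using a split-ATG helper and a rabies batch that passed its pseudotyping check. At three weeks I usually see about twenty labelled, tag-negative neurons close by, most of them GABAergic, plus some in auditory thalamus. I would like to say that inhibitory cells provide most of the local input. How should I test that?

First inject several mice without Cre, matching everything else, especially the three-week survival. Despite your precautions, leaked TVA can admit tracer into enough neighbours to rival your twenty, so a raw percentage could mislead. Confirm that the controls' distant regions are blank, and leave your thalamic counts alone. Subtract the mean control count from your local totals. Then assume the highest control count, Bmax, was entirely GABAergic and calculate (GABAergic − Bmax)/(all local − Bmax). Claim a majority only if this exceeds half. Keep brains whose totals do not exceed Bmax, reporting them as indistinguishable from background.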